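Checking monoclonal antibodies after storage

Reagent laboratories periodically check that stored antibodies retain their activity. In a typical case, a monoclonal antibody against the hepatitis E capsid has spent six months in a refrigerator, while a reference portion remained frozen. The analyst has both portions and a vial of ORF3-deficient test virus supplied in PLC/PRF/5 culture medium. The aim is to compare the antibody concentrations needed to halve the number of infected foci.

Used as supplied, this virus can make both portions seem inactive. Particles leaving PLC/PRF/5 cells carry a lipid coat whether or not ORF3 is present, and that coat hides the antibody's target. Remove it with 1% sodium deoxycholate for 2 hours at 37°C, followed by 50 kDa ultrafiltration. Measure the retained infectivity, then compare the antibodies at equal infectious doses. Experience is limited to one strain and a few animal sera, so check that the frozen reference neutralizes treated virus better than mock-treated virus before judging any storage loss.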